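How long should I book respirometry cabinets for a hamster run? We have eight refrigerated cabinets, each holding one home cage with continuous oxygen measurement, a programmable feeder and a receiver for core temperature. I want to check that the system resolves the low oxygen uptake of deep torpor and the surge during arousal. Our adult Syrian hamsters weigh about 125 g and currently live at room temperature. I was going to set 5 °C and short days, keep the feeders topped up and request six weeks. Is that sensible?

Six weeks can capture the first few cycles if you reprogram the feeders. Kept topped up, they will probably give you six weeks of warm hamsters, since onset with abundant food takes about three months. This species responds strongly to shortage, whether it lives in a cabinet or a cold room.

1. Have food restriction in the cold written into your approval. Animals can die if they fail to rewarm, so set weight-loss and bout-length limits for warming and refeeding them.

2. Run days 0–20 at 5 °C with eight hours of light, one animal per cage and normal meals. Provide water for the whole run. Don't trim this period to save cabinet fees. Brief acclimation can produce torpor without sustained cycling, probably because brown fat is not ready. Animals with impaired thermogenesis or day-length sensing need extra time.

3. Keep weights at 115–135 g for the start of restriction, using an individually adjusted 8–10 g daily if necessary. Above 140 g, hibernation is often poor.

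4. Remove cached food without destroying the nest. A feeder cannot restrict a hamster that has a larder.

5. Dispense 10 g on day 21, 5 g on day 22 and 3 g every day after that. Nearly all should begin hibernating around day 31.

6. Alongside oxygen, save core temperature at intervals of 90 minutes or less. Report first entry and continued cycling separately, accepting only bouts that end in unaided rewarming.

7. Film or watch each torpid animal's breathing for about five minutes a day. If none is detectable, contact the vet at once.

Run a pilot, because the timing is based on a single laboratory and the ration could mean chow (about 11 kcal in 3 g) or sunflower kernels (about 17 kcal). Choose one and assess weight loss, time to onset and successful arousals. The amounts are unestablished for other species or sizes. Restriction is fine for your instrument check, but these readings would not represent well-fed metabolism or spontaneous onset.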